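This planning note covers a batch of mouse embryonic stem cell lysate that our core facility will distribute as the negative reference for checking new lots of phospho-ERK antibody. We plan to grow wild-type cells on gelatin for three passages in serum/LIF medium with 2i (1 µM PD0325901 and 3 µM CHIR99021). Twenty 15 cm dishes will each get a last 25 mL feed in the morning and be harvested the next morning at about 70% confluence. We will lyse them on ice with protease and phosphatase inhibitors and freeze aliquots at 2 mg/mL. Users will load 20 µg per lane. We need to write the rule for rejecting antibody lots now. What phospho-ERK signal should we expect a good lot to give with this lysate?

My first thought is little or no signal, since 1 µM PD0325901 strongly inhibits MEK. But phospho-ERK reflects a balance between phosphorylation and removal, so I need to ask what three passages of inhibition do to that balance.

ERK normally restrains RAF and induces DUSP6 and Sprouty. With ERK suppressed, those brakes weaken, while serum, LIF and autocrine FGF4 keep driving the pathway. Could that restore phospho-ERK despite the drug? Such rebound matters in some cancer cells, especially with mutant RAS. Wild-type cells have the same feedback loops, so I cannot exclude it here, and these dishes will sit for about 24 hours after their last feed. Is that long enough for signal to recover?

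I can't work out the timing from the pathway. It has been found experimentally that 2i can silence phospho-ERK for the first four hours or so, yet let it come back from around eight, with CHIR99021 favouring the recovery. Not every laboratory finds this, and the evidence is limited, so I hold it as a real possibility that needs measuring here.

My answer is that a good lot may well detect a true 42/44 kDa doublet in the planned lysate, and I would not yet label it negative. I would move the harvest to two hours after the final feed. Before scaling up, I would compare two-hour and next-morning samples using an accepted antibody, which will show both whether these cells rebound and whether the early sample is blank. With that confirmed, I would reject any lot that fails to detect a stimulated lysate, or repeatedly gives clear bands in the early-harvest reference where the accepted lot gives none.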